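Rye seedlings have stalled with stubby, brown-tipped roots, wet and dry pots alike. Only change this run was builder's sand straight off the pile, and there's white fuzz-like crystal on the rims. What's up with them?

That sounds like salt injury from unwashed sand, with the salts crystallising on the rims as water evaporates. Lime or cement contamination is the runner-up, since high pH also burns root tips.

Shake one part sand with five parts deionised water and measure EC and pH, alongside your old medium. An EC above roughly 0.5 dS/m points to salts, while a pH above 9 suggests lime or cement.

If it's salt, rinse until the drainage EC matches your tap water. If it's strongly alkaline, or you can't test it, switch to washed, lime-free horticultural or silica sand.

Resow in clean pots, as these seedlings won't give a fair comparison. First, germinate a few seeds in the cleaned or new sand for four days and check for white tips.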